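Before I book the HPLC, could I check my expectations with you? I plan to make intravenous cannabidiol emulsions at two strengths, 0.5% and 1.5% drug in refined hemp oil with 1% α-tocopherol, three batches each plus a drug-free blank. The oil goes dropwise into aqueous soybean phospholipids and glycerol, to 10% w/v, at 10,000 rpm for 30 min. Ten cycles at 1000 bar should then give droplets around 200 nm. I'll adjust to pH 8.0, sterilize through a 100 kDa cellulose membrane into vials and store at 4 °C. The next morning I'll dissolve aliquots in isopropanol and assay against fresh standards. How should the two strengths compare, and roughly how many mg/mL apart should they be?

On paper, the emulsions contain 100 mg of oil per mL, so 0.5% and 1.5% drug in the oil give 0.5 and 1.5 mg/mL. That is a threefold ratio and a gap of 1 mg/mL, provided the oil reaches the vials.

That makes me wonder about losses at the filter. A little adsorption would only trim those numbers, but a 100 kDa membrane is an ultrafilter, with pores of very roughly 10 nm. Your droplets are about twenty times wider, so essentially all of them will stay behind. Could the cannabidiol get through without them? It is small enough, but it is so lipophilic that almost all of it stays in the oil, and pH 8 is too low to ionize much of it. You would collect a nearly clear glycerol solution, probably slowly, as the membrane fouls.

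So I expect both strengths to assay near zero, much like the blank, with no meaningful gap between them.

Change that step before booking the HPLC. A 0.22 µm sterilizing filter is the usual choice, but 200 nm droplets are marginal for it, so homogenize them further, ideally to about 150 nm or less with few large ones. Alternatively, autoclave under nitrogen and check drug and droplet stability. Assay one batch before and after sterilizing, and if recovery is good, you should see your 1 mg/mL difference.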